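Molecules often owe part of their activity to their neighbours, so simplifying an experiment can erase a real effect.

In one variant of the blood protein antitrypsin, a fucose sugar promotes capture of the enzyme elastase. Trim the sugar chains' ends for easier analysis and that benefit disappears, probably because the fucose acts by moving those ends.

Likewise, malaria antibodies look less potent when immune cells are offered protein-coated beads instead of live parasites. The parasite's crowded, repetitive coat may gather antibodies better, although differences in handling may also contribute.

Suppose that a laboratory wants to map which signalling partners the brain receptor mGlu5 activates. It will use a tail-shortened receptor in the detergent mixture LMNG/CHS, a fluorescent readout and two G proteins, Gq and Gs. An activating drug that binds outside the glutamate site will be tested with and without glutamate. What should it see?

This plan also dispenses with native context, and with whatever support that provides. The membrane is missing, as the sugar tips and parasite surface were, so activity may be underestimated. Which activity is a fact peculiar to mGlu5, resting on one ligand pair: expect both partners to respond to the drug, and Gs to fall silent when glutamate joins it.

That invites a claim that the ligands choose the partner. Yet detergent can erase this single response while Gq thrives, and lipid restores it. The laboratory should first repeat the comparison in bilayer discs called bicelles (12% DMPC:CHAPSO, 2.8:1), testing neither ligand, each and both. If Gs reappears, its absence should be reported as dependent on the environment.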